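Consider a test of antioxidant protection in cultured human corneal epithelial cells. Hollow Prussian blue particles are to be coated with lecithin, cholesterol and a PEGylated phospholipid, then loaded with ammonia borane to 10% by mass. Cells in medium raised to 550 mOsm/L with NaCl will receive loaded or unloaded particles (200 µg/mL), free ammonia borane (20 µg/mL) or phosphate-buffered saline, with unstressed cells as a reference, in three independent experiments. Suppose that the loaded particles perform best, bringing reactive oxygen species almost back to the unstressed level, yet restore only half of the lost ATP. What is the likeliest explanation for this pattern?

The two readouts respond to different parts of the injury. Raising the medium to 550 mOsm/L draws water from the cells, increases intracellular ionic strength and disturbs mitochondria, with reactive oxygen species as one consequence. Prussian blue decomposes superoxide and peroxide, while ammonia borane supplies reducing capacity and releases hydrogen. Neither removes the added salt, so the cells must keep spending ATP on ion pumping, osmolyte accumulation and repair, even once oxidants are controlled.

One possible complication is optical, since Prussian blue can absorb fluorescence or luciferase light. To create the pattern, it would have to hide much of the oxidant signal or of the ATP recovery. Its absorption peaks near 700 nm and is weaker at the usual green emission wavelengths, and washing removes most extracellular material. Unloaded particles also provide a similar pigment burden, so absorption is an unlikely source of the loaded particles' advantage. Adding particles to an ATP standard would reveal any remaining bias.

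Another possibility is that the cargo itself limits recovery. The loaded particles supply 20 µg/mL ammonia borane, matching the free dose, or about 0.65 mM. Complete hydrolysis would yield the same concentration of ammonium and borate. That is negligible osmotically and unlikely to account for half the ATP deficit, and marked toxicity should also appear in the free ammonia borane group.

The likeliest explanation is therefore real but partial protection. The loaded particles perform best because they combine catalytic scavenging with delivery of a reducing agent, relieving the oxidative part of the ATP loss. The remainder reflects continuing hyperosmotic stress, which raises energy demand and impairs production, perhaps alongside mitochondrial damage that is slow to repair. If ATP is expressed per well, cell loss may contribute as well. Near-normal reactive oxygen species with only half the ATP restored is a coherent result while the salt remains.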